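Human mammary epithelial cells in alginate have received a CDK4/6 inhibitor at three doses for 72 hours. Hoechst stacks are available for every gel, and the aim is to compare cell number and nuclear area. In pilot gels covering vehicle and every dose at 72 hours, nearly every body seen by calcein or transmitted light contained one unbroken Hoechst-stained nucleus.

Begin with what each cell contributes to the image. Among N cells, let a fraction f show no nucleus and a fraction g show an average of k separate pieces. The others contribute one object each, so the number of DNA objects is

D = N(1 − f − g) + Ngk = N[1 − f + g(k − 1)].

When a treatment removes nuclear signal or fragments nuclei, D can depart substantially from N, and measured areas omit the cells without signal. Cells must then be defined from their bodies, with f and g reported as outcomes.

Here the pilot found bodies independently of Hoechst and showed one whole nucleus in nearly all of them, under every treatment at the final time point. Both f and g are therefore approximately zero, giving D ≈ N.

Ordinary nuclear segmentation is appropriate. Subtract background, threshold Hoechst, split touching nuclei, and count each once through the stack. Calculate nuclei per imaged volume and median nuclear area for each gel, then compare doses using gels as replicates.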